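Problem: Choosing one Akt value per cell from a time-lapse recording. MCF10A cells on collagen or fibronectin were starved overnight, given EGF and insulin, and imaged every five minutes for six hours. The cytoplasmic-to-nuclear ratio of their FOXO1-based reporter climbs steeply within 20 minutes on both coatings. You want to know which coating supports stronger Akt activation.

Use each cell's median ratio from 90 to 360 minutes, minus its median before stimulation. Leave out the initial climb. Under these conditions the reporter needs about an hour to become Akt-specific, probably because other kinases also drive early export, so peak scores tend to overstate Akt's contribution.

Confirm the window on both coatings by pretreating separate wells with MK2206 and ipatasertib. Expect a brief rise even when the drugs work, followed by low ratios while vehicle wells stay high. If either inhibitor trace is still settling at 90 minutes, start scoring later.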